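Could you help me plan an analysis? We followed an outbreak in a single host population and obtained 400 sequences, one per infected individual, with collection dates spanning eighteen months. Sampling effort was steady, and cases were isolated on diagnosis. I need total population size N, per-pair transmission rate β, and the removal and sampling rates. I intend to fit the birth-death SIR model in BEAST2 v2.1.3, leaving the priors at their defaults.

Run that analysis for the removal and sampling rates, but add approximate Bayesian computation (ABC) with a tree-shape kernel for N and β. Your setup can put N about five times too high and β about ten times too low, even when chains converge and posteriors move away from their priors. ABC tends to do much better on this pair and worse on the other two rates.

1. Infer a bifurcating maximum-likelihood tree, and use the collection dates to root and time-scale it.
2. For every parameter proposal, simulate about ten trees and randomly prune them to 400 tips.
3. Ladderize each tree, including yours, and divide its branch lengths by their mean.
4. Obtain K by adding Δ = λ·exp(−d²/σ)(1 + Δleft)(1 + Δright) over all internal-node pairs, taking one node from each tree. Here d² is the sum of squared differences between corresponding child branch lengths, and Δleft and Δright score the corresponding children. Assign zero to tips and mismatched child configurations. Begin with λ = 0.35 and σ = 2.
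5. Calculate K(A,B)/√[K(A,A)K(B,B)] for each simulation and call the average k.
6. Accept moves with probability min(1, exp[2(k_new − k_old)/τ]). Include prior and proposal ratios unless priors are uniform and proposals symmetric.
7. Continue for about 10,000 steps, setting τ = 0.01 + 0.01·exp(−0.0025t) at step t. Reduce τ if scores barely vary.

Then plot N against β. Early growth depends on βN, so similar products can conceal very different estimates. Higher N and lower β from BEAST2 would fit the bias.

Support for this pattern is limited, and labs disagree. Measure both pipelines' errors on simulated alignments resembling yours instead of applying fixed corrections. Also consider whether homogeneous mixing, constant sampling, no transmission after sampling, and branching at transmission times describe your outbreak.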